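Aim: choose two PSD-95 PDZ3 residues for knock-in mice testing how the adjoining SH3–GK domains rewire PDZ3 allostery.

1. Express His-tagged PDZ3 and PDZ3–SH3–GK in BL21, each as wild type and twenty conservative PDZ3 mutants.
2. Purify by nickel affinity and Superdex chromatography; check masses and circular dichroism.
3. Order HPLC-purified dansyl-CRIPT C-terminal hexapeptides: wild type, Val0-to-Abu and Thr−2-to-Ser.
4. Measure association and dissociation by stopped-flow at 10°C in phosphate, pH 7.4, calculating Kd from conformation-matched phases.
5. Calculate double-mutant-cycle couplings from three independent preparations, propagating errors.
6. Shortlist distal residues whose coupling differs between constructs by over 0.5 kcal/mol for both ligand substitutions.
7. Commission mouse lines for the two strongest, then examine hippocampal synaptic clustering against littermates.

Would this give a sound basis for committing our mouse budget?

The stopped-flow signal comes from a change in the environment around a dansylated hexapeptide, so the calculated couplings describe that artificial ligand in each construct. The question is whether they could differ without any rewiring relevant to a synapse.

Misfolding and aggregation are unlikely explanations, given conservative substitutions, size exclusion and circular dichroism. Comparing different kinetic steps would be more serious, but matching phases by conformation addresses that. The 0.5 kcal/mol threshold corresponds to roughly a 2.4-fold effect at 10°C, which good kinetic measurements with propagated errors should resolve.

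The ligand is harder to dismiss. Residues upstream of the last six in a natural partner can contact the region around the PDZ3 β2–β3 loop and third helix, which leads into SH3. The hexapeptide omits those residues and places a hydrophobic dye there instead. A constant contribution from the dye would cancel within each cycle. However, if dye contacts or missing native contacts shift the balance between domain arrangements, their effects need not cancel. Both ligand substitutions share the same dye and truncation, so their agreement cannot exclude this.

The protein raises a related concern. If adding SH3–GK changes the coupling pattern, adding PDZ1, PDZ2 and their linkers may change it again, as may warming to body temperature. The two strongest residues in the screen could therefore be unremarkable in the mouse. Clustering would not reveal the mistake, because a mutation could alter it simply by weakening binding, while compensation by related scaffolds could conceal a real effect.

The screen is a sound way to shortlist, but there is a substantial risk in funding mice directly from it. Two precautions are warranted. First, confirm the leading couplings in full-length PSD-95 near 37°C with longer, unlabelled CRIPT peptides, for example by calorimetry. Second, favour confirmed mutations that barely change isolated PDZ3 affinity, making simple binding loss a less likely explanation. Confidence in this staging is fairly high, although the original ranking may survive.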